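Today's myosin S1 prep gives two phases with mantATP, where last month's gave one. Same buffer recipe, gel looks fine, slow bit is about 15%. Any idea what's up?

My first guess is a fraction of damaged or aggregated heads, which a gel won't show. Run last month's S1, if any remains, with today's solutions, then vary mantATP to separate these causes:

1. Damaged heads usually give a fairly constant slow fraction. Spin at 100,000 g for 20 minutes, and repurify if it persists.
2. Leftover ADP gives a slow rate that levels off at ADP release, around 1 per second for fast skeletal S1. Treat with apyrase, then remove it by gel filtration.
3. Degraded mantATP would affect both preps, so try a fresh aliquot. Shoot it against buffer too, to exclude drift.

If the fast phase gives last month's second-order rate constant, the prep is usable for binding kinetics. Fit two exponentials and report the minor phase.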